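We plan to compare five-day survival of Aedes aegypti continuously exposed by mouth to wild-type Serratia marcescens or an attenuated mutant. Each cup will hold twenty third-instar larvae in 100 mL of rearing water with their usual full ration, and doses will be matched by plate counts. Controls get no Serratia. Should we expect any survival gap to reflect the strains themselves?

Most people would first ask about unequal live doses, but your plate counts cover that.

A subtler issue is that the treatment arrives through feeding. If it displaces something essential, the resulting shortage can pass for biology. Erwinia bacteria on plain agar, for example, fail to repel fly larvae, probably because they lack the nutrients to make repellent cues. In adult mosquitoes, the missing item is clean water: making dense bacterial sugar their only drink shortens life, and by more with an attenuated strain.

That problem requires an animal that lives in air and depends on a feeder for its drink. Yours are larvae, immersed in water and normally fed, so it doesn't apply. Run the cups as planned and read a reproducible gap as a strain difference. Expect better survival with the mutant if its attenuation extends to larvae.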